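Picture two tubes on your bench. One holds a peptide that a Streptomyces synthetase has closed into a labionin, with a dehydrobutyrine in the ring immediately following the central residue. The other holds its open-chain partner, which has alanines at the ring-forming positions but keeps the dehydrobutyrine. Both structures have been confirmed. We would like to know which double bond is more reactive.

Most of you will choose the open chain, because that quaternary carbon looks like a shield. But linear dehydrobutyrine is a poor Michael acceptor, and ring closure can activate it, probably by bending it toward the product's geometry. Give each peptide 10 mM β-mercaptoethanol at pH 8.0 and 37 °C for five hours, then look for a gain of 78.01 Da. Expect most of the cyclic peptide to react and little or none of the linear one. The evidence covers just one scaffold, so run both tubes. Remember that a correctly closed ring can label heavily.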